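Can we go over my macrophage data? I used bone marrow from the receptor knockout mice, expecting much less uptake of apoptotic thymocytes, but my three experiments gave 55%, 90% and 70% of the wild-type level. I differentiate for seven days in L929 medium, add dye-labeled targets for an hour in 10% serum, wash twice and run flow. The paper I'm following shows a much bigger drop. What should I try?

My best bet is that your conditions let other receptors compensate. Serum supplies bridging proteins such as protein S, and an hour with plentiful targets can let the knockout catch up. Run both genotypes at 15, 30 and 60 minutes, with and without serum, at about one and five targets per macrophage. If your receptor needs a bridging protein, as MerTK does, add that back to the serum-free wells.

Next, two washes leave bound thymocytes that flow counts as eaten. Use pHrodo-labeled targets, gate on single F4/80-positive cells, and include a cytochalasin D control. A high signal with cytochalasin means you are measuring binding.

Variable cells could explain the spread. L929 batches differ, so use one lot or recombinant M-CSF at about 20 ng/ml, and stain wild-type macrophages for the receptor. If they barely express it, deleting it will do little. Standardize the targets too, with about four to six hours in 1 µM dexamethasone, checking that they are annexin V positive and mostly PI negative.

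I'd start with one plate combining pHrodo, the time course and the serum comparison, using littermates and reporting both percent positive and intensity. If the gap stays small, check the paper's macrophage source, pretreatment and knockout allele. Some alleles leave working protein, so if yours differs, stain or blot your knockout cells too. Source can be decisive: Tim-4, for example, matters much more in resident peritoneal cells, and a modest defect may be the true result in yours.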